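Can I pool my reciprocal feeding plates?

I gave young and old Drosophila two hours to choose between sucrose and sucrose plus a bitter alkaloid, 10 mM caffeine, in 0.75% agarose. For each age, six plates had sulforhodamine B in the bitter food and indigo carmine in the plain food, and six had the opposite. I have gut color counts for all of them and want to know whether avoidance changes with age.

The detail that matters is that your alkaloid is caffeine. Pooling becomes misleading when a compound makes one dye hard to see. Papaverine can do that to indigo carmine, hiding bitter meals and inflating avoidance, which is why it is always given the red dye. That problem was not reported for caffeine, so go ahead and use both sets of plates.

For each plate, subtract the flies showing only the plain food's color from those showing only the caffeine food's color. Divide by all colored flies, including purple ones. This gives (red − blue)/(red + blue + purple) when caffeine is red, and the numerator reverses when caffeine is blue. Negative values then mean avoidance throughout.

Record the colored fraction of all flies as participation, and keep plates reaching 50%. Within each age, average the two arrangements with equal weight, which cancels ordinary dye preference. Compare ages using plates as replicates, and report participation too, since older flies may differ in how readily they feed.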